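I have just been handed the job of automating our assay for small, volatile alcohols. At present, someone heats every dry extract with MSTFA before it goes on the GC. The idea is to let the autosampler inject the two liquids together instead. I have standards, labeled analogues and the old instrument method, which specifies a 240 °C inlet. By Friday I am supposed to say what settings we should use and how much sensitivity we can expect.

A quick answer using the old settings would probably understate the sensitivity we can reach. That hot inlet suited derivatives that were already made. Now I need the reaction to happen in the liner, and MSTFA, which boils around 130 °C, is unlikely to stay there long enough.

So I will begin at 100 °C with 60 seconds splitless and try both warmer and cooler settings, about four injections apiece. Labs disagree about the benefit, so I need to see it myself.

My yardstick will be standard and MSTFA, mixed equally and kept at 70 °C for an hour, septum unpierced. Dividing my areas by its areas, for equal amounts injected, gives apparent yield. Labeled ratios would conceal the differences. I will follow the limiting compound's yield and scatter.

I should not promise even half of full response. If our inlet can ramp, going from 60 to 250 °C at 2 °C/s with 120 seconds splitless might give half to most. Adding labels before extraction and injecting calibrants identically should keep concentrations accurate.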